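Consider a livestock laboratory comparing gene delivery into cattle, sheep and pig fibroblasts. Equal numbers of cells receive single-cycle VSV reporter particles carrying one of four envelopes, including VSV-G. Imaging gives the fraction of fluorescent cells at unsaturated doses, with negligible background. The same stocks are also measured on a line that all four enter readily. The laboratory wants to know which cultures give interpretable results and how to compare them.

With Poisson-distributed events, fluorescent fraction p gives m = −ln(1 − p). Model m per stock volume as T = aEC, where a is stock potency, E is envelope-specific entry and C is core support.

Zero VSV-G signal means either E_G or C vanishes. Any other envelope's signal establishes C > 0, so test them all and retain that culture.

The ratio T/T_G is proportional to E/E_G, which balloons as VSV-G entry falls. Instead, use log10(T_culture/T_reference) per stock, cancelling a while retaining C. This model only infers entry blocks; a fusion assay can check them.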